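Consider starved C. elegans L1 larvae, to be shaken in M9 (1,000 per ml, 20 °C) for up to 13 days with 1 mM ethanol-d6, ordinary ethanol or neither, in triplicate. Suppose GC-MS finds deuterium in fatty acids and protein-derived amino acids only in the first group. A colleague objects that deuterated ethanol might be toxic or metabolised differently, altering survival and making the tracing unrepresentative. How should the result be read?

Your colleague has a real mechanism in mind, because alcohol dehydrogenase breaks a carbon-deuterium bond more slowly, potentially by a few-fold at that step. But ethanol-d6 still goes through acetaldehyde and acetate to acetyl-CoA. Slower oxidation could reduce the amount of label incorporated, but it would not plausibly create a route that ordinary ethanol cannot take. Toxicity is also unlikely, since 1 mM is only about 0.005% ethanol, far below harmful concentrations. Your ordinary-ethanol and unsupplemented cultures let you check survival directly, and I would expect the two ethanol groups to behave similarly.

Could the deuterium have entered nonspecifically through water? Even complete release would supply only 6 mM deuterium against about 110 M hydrogen in water. That adds roughly 50 parts per million, below natural abundance and far too little to explain clear labelling. Heavy-water toxicity fails for the same reason. Some deuterium can be transferred through reduced nicotinamide cofactors, so not every labelled position represents ethanol carbon, but fatty acids carrying several deuteriums would fit incorporation of labelled acetyl units.

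Microbes could also make labelled compounds from ethanol, but they would need to grow appreciably to account for the signal. That is unlikely in sterile cultures from bleached eggs with larvae washed before extraction, and plating the final medium would reveal it.

I would read the result as evidence that starved L1 larvae metabolise ethanol and use it to make fatty acids and amino acids, with the latter entering protein. The objection does not undermine that conclusion. Just avoid treating deuterium enrichment as an exact measure of ordinary ethanol flux, because isotope effects and hydrogen exchange alter the amount retained.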